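Nanopore sequencing can tell us which DNA sites are methylated. Pipelines discard uncertain calls, then drop sites with too few remaining. Many promoter sites vanish, probably because they are ambiguous in nearly every read. Unmethylated sites appear to suffer most, so the survivors may overstate methylation.

Microbiologists sorting gut bacteria with a sugar-binding protein often discard species undetected before sorting. That loses real binders which were initially too rare to see. Both rules demand something that one class of true cases lacks.

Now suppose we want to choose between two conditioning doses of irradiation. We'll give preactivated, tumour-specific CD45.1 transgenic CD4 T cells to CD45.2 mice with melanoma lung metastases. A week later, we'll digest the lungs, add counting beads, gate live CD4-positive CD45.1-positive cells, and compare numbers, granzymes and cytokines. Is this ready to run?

Here, too, candidates face an entrance test before anyone examines them. Our equivalents of the rare bacteria are donors without CD4, and in these lungs they can form a large population within a week. No analogy would tell you their character: they carry more granzyme and kill better, but less often make IFN-γ and TNF-α together. We would understate engraftment and cytotoxicity, overstate polyfunctionality, and perhaps choose the wrong dose.

So change the gate first. Take live singlets, then CD45.1, setting the boundary with tumour-bearing mice given no cells. Compare doses on that whole population. Only then split by CD4, measuring the proportions in unstimulated samples.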